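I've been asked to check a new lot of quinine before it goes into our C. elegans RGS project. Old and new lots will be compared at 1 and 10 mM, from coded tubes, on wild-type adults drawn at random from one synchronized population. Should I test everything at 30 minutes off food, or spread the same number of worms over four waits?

One fixed reading can confuse slowness with inability. A weakened bacteria-bursting enzyme, for example, looks dead in a short run yet clears the suspension hours later. Our project has that hazard too, since rgs-2 and rgs-3 single mutants go from seemingly defective to hypersensitive by 30 minutes, whereas the double takes 45–60. Comparing those requires a full hour's series alongside wild type.

For that to bite, though, the groups must be running on different clocks. Mine share a genotype and a history, and neither meets its quinine until the moment of testing. The lot can't affect how fast hunger has set in, so there's no slower group to cut off.

I'll use the single 30-minute wait, alternate the tubes, include buffer, and put all the animals into that comparison.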